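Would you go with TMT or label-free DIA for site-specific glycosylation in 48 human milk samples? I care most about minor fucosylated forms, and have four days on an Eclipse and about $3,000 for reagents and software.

I would go with label-free DIA. TMT reagents for 48 samples could take much of your budget, and co-isolation compresses ratios most for the minor forms you care about.

- Skim the milk and remove lactose and free oligosaccharides by protein precipitation or S-Trap, because they compete during HILIC. Digest about 100 to 200 µg of protein per sample, keep a little unenriched, and enrich the rest, loading in 80% acetonitrile with 1% TFA.

- Spend about 12 hours on the library, using six to eight fractions of an enriched pool and DDA with stepped HCD around 20/30/40. Library depth largely decides which minor forms you can quantify.

- Run the samples in random order at about 70 minutes between injections, with a pooled QC every eight. That takes roughly 64 hours, leaving 20 for setup, repeats and short unenriched runs to distinguish glycosylation changes from protein changes.

- Start with m/z 700 to 1800, about 35 variable windows, 30,000 MS2 resolution and the library's collision energies. Adjust on the pool to get at least eight points per peak.

- Process with FragPipe, which is free for academic use, and inspect key results in Skyline. The money can then go on enzymes, enrichment and a spare column.

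- Before processing the cohort, compare the peptide-glycan pairs identified by DDA with those in the exported library, especially multiply fucosylated ones. FragPipe 22.0's default glyco-N-DIA workflow drops glycans without UniMod identifiers, however many fractions you run. Other versions may differ. If forms are missing, try building the library in Skyline with custom modification masses, and confirm that they get quantified.

Your other main risk is misassignment. Two fucoses differ from one NeuAc by only 1.02 Da, so check isotope envelopes, retention times and sialic acid oxonium ions. Glycoforms of one peptide also share fragments, so require a matching MS1 peak. Record secretor status and lactation stage, since either can outweigh the effect you are studying. The oligosaccharide fraction you removed gives you secretor status through 2'-fucosyllactose.

TMTpro becomes attractive if you can get the reagents cheaply or lose instrument time. In that case, run three fractionated 18-plexes, each with 16 samples and two pooled references. If you only need a few dozen known glycoforms, scheduled PRM is more sensitive, and it is also the best follow-up for borderline DIA results.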